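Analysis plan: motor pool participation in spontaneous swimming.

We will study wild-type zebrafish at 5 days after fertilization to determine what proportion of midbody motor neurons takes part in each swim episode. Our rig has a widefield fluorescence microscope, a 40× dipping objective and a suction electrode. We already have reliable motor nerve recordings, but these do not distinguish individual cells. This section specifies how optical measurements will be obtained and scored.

We will load motor neurons by removing only the skin and bathing the intact muscle in Calcium Green-1 AM for a full hour. Dye is thought to enter through peripheral motor axons. Dissecting down to the nerves is therefore unnecessary and could cut the fibers needed for uptake and recording, while uncovering the cord could label interneurons. A shorter bath may leave somata dim. These risks are inferred and have not been quantified.

**Preparation.** We will dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4) and dilute this 1:50 in Ringer's solution, to about 40 µM. Larvae anesthetized in 0.02% tricaine will be skinned on both sides of the midbody, incubated for one hour in darkness and washed thoroughly. We will then paralyze them with 0.1 mM α-bungarotoxin and wash out the tricaine.

**Acquisition.** Somata will be imaged at about 20 Hz while a motor nerve is recorded at an intermyotomal cleft.

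**Scoring.** After background subtraction, we will calculate ΔF/F = (F − F0)/F0, with F0 averaged over about ten resting frames. The initial activity threshold will be 10%, checked against noise between swims. Participation will be the number of active cells divided by the number labeled, summarized per larva. Silent cells will stay in the denominator, since roughly a third may sit out a normal episode, with wide variation.

**Validation.** We expect to label a little over four fifths of local motor neurons, with about one dyed cell in twenty off target and little sensory labeling. These expectations rest on limited evidence from a proxy dye. We will check them by loading Rhod-2 AM identically in a motor neuron GFP line, counting GFP cells with dye and dyed cells without GFP. Rhod-2 is separable from GFP but signals too weakly here for activity measurements. Calcium Green will be assumed to distribute similarly.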